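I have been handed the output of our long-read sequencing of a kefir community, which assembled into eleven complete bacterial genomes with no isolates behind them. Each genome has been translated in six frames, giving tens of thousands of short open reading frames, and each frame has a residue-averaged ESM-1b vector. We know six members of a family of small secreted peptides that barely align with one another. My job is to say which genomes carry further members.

My reflex is cosine similarity, but in a crowd this large it can bury a true relative for all six queries, leaving an empty shortlist that means little. Perhaps the vector length it discards matters, though that is untested. I will leave the vectors unscaled and sort by Manhattan distance, Σ|qᵢ − xᵢ|, between query q and frame x, smallest first. Euclidean would also serve, but normalizing first would just recreate cosine's ranking. Labs report mixed results, so I will first check that my known peptides retrieve one another in the top five against a whole genome, excluding self-matches.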